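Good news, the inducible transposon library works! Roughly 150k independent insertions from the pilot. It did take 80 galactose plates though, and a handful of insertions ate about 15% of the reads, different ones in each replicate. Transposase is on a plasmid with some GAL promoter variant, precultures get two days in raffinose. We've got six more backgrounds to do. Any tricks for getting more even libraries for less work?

The best gain is to stop transposition during the preculture. Dominant insertions that differ between replicates look like jackpots: a cell hops early and its descendants multiply before you induce. Raffinose lacks glucose's extra repression of GAL promoters, so two days gives leaky transposase plenty of opportunity, especially from a plasmid.

Keep transformants and starter cultures in selective 2% glucose, then give them only a short raffinose step, about four to six hours or at most overnight. Check that yield holds, since recent glucose slows induction. Grow four to six independent precultures per background and, if your system selects for excision, plate a sample of each on that selection with glucose. Pool those with the fewest pre-existing events. You can hold the cultures cold while the plates grow.

Find out which promoter you have, too. The truncated GALL induces far less than full-length GAL1 yet can leak more in raffinose, probably because it has lost part of the Gal4 site pair needed for full Gal80 repression. That could contribute to both the jackpots and the plate count. If yours is a truncated variant, try full-length GAL1 alongside it and choose by the ratio of induced to uninduced events, since leak from your plasmid may differ from that of an integrated copy.

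To lose the 80 plates, try liquid induction, as used in later SATAY protocols. Inoculate selective 2% galactose medium at about OD 0.2, shake for roughly two days, then transfer to glucose medium selecting for transposition and grow just enough to enrich those cells. Pilot 50 ml, plating at 0, 24, 48 and 72 hours to find the yield and the volume you need. Counts include siblings, so confirm complexity by sequencing. Liquid culture allows more competition, and if slow-growing mutants matter, large bioassay trays are the better shortcut.

Carry at least 100 cells per insertion through each transfer, and split the library PCR across several reactions with minimal cycles. Your pilot is still usable, since 85% of the reads remain: cap the outliers or score insertions per gene. Before scaling up, test all six backgrounds on a small scale, because galactose induction varies considerably between strains.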